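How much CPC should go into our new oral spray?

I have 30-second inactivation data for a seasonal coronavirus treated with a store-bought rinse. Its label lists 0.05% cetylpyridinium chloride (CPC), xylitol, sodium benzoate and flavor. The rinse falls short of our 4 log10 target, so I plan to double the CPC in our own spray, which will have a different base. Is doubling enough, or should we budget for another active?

Best answer: You can't choose a dose yet, because 0.05% CPC may already be enough. Benzoate can weaken CPC, so that rinse probably understates it. The evidence is narrow, and there is no correction factor.

Test the rinse beside 0.05% CPC alone and CPC with benzoate added back, keeping pH, soil load and contact time equal. Compare log10(control titer / treated titer), shortening exposure if both CPC solutions reach the detection limit. If benzoate lowers the reduction, try another preservative before raising the dose. Then confirm the target in your finished spray.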